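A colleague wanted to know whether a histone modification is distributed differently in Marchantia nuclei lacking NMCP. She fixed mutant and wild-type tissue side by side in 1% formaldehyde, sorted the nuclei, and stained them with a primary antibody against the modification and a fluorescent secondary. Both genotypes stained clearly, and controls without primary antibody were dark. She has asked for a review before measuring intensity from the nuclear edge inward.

Her preparation is appropriate, and she should proceed. Had she been hybridizing a DNA probe, I would have suggested starting at 0.1% formaldehyde, because routine fixation can leave this mutant without a FISH signal while wild type looks normal. Her target, however, is a protein. No DNA has to be denatured or paired with a probe, and immunostaining works in these nuclei at 1%. She can image both genotypes with identical settings, outline the nuclei using DAPI and compare the radial profiles as planned.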